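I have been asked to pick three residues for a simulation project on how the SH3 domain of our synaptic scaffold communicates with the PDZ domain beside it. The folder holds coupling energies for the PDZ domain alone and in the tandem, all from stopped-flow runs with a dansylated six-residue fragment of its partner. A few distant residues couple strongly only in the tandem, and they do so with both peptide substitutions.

Ordinarily I would take the largest differences, but that credits SH3 with something belonging to the whole complex, peptide and dye included. With a longer peptide, strong distal couplings can vanish and the two maps can converge, even at similar affinity. Agreement between substitutions doesn't protect me, since both sit in the same fragment. Before choosing, I'll repeat the candidate cycles and some near-zero controls in both constructs with a natively extended peptide. Only residues whose tandem-minus-isolated difference persists beyond propagated error will go to the simulators.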